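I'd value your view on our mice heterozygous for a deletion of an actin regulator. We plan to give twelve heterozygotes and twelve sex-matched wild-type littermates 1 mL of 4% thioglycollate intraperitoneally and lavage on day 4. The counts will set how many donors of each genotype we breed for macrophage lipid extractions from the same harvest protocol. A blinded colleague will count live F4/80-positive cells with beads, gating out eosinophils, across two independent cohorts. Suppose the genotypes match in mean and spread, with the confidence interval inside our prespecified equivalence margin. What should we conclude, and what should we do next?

You could conclude that the two genotypes yield equivalent numbers of recoverable macrophages under this protocol, within the margin you chose. Because the confidence interval lies inside that margin, you would have positive evidence of similarity, and the matching spread suggests neither genotype needs a larger allowance for poor harvests.

With an actin regulator, the tempting objection is that equal counts could conceal offsetting effects. Heterozygous cells might arrive more slowly but leave more slowly too, or be more numerous but stick more firmly to the peritoneal lining. Either is possible, and would matter if you claimed that migration was normal. Your breeding decision, though, depends on how many cells come out in a day 4 lavage, and you will have measured exactly that with the harvest you intend to use. A time course or adhesion assay would not alter the number of donors.

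Counting artefacts look unlikely to have manufactured the agreement. Eosinophils are abundant after thioglycollate and can stain for F4/80, but you exclude them. Beads give you absolute numbers, while littermates, blinding and two cohorts make background, expectation or one unusual batch poor explanations. The genotypes could still differ in lipid content per cell, but that is something for the extractions to discover, and I see no reason here to expect a difference large enough to leave you short of material.

Go ahead and breed equal numbers of donors for each genotype. Work out that number from the cells each extraction needs and the observed yield and variation per mouse, then harvest with the protocol unchanged. Record the finding as equivalent day 4 macrophage recovery, and move on to the lipid work without a further experiment.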